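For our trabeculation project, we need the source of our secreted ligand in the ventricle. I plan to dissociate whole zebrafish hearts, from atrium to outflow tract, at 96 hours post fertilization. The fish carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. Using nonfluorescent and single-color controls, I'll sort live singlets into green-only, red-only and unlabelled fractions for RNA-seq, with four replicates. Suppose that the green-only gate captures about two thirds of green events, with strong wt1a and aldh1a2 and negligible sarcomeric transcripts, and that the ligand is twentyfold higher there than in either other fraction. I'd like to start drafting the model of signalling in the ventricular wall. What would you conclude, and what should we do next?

A twentyfold difference across four replicates is unlikely to be noise. Strong wt1a and aldh1a2 support epicardial identity, and negligible sarcomeric RNA argues against cardiomyocytes supplying the signal. Dissociation can induce genes, but all fractions share that treatment, making it a weaker explanation. The harder question is where in the heart those green cells came from.

Your starting material includes atrium, ventricle and outflow tract. From zebrafish anatomy, I know that tcf21-positive cells also cover the bulbus arteriosus, whose wall is smooth muscle and lacks myl7. Ventricular epicardial cells, by contrast, lie flattened against cardiomyocytes whose membranes you have made red.

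On dissociation, cells from the bulbus should come away free of red. Ventricular ones may remain attached to a cardiomyocyte or carry torn pieces of its membrane. A cell with such a fragment still passes as a live singlet, but it is now double positive and gets discarded. Single-color controls cannot reveal this, because neither contains both labels.

Your gate loses a third of green events, and that third could contain much of the ventricular epicardium. The retained fraction could then be dominated by outflow tract cells. They would also express wt1a and aldh1a2 and lack sarcomeric transcripts, so your quality checks would look equally good either way. Even with unbiased losses, whole-heart RNA could not assign the ligand to a chamber.

I would be fairly confident that some tcf21-positive epicardial cells express the ligand. Selective loss of ventricular cells is only a risk, but it matters, because a source on the bulbus would imply a very different model from one directly over the trabeculating wall. Sequencing the double positives would mix in myocardial RNA and still leave position unknown.

Hold the model until you have done fluorescent in situ hybridization for the ligand in intact 96-hour hearts carrying both reporters, comparing ventricle, atrium and bulbus within each heart. If transcripts surround green nuclei on the ventricular surface, start drafting with epicardium as the local source. If they lie mainly on the bulbus, the ventricular source remains to be found.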